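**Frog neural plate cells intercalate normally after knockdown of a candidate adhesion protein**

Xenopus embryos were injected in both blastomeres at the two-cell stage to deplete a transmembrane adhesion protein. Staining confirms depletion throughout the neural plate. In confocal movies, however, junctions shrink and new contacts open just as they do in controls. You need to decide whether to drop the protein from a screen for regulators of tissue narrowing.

**Possible cause:** Adjacent junctions compete, and the winner can depend on which is more adhesive. Depleting the whole tissue may leave their relative strengths intact. More embryos, a confirmed null or the exclusion of paralogs cannot settle this, because none creates a difference between neighbors.

**Remedy:** Keep the candidate until you have scored mosaics by cell position.

1. Inject the same reagent with a lineage tracer into one neural-fated blastomere at a later cleavage stage, aiming for small patches with comparable depletion. Prepare control-reagent mosaics too.
2. For each exchange, note the position and tracer status of the four participants and every cell touching them. Include these outer cells even if the protein is undetectable at the shrinking junction, because it may work at the group's boundary.
3. Sort groups by whether the depleted cells lose contact, gain contact or surround the group, and by whether one or both of each pair are affected. This step is crucial, since a single "mosaic" category averages sensitive arrangements with harmless ones.
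4. After control exchanges are complete, assign each group an outcome: old junction retained, stalled at a four-way vertex, completed or abnormally sorted. For each class, calculate defective groups divided by groups scored.
5. Compare every class with fully undepleted groups in the same embryos and with uniformly depleted tissue. An excess of defects in mixed groups points to sensitivity to unequal adhesion.
6. Check whether the sensitive positions agree with where the protein sits and with mosaics for its binding partner.

**Interpretation:** Normal outcomes across well-sampled classes give better grounds for dropping the candidate. A defect shows that an imposed imbalance disrupts exchange, but not that embryos normally use one. The supporting evidence comes from two interacting proteins in the fly eye, where residual activity is possible and the balance explanation is inferred, so confirm any frog phenotype with an independent reagent.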